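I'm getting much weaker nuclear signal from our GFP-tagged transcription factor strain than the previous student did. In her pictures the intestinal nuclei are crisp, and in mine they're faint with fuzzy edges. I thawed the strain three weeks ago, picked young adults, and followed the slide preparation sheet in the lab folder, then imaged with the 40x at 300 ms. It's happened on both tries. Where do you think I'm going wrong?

Faint and fuzzy together makes me suspect the optics or mount first. Look at the same nuclei in DIC or brightfield: if they're blurry too, start with the first item, and if they're sharp, go to the second.

1. The light path may be degraded. Clean the 40x, check whether it needs oil, and set any correction collar to 0.17 mm. Use one No. 1.5 coverslip, a fresh agarose pad and fully immobilised worms, since movement blurs a 300 ms exposure. Check her metadata too, because she may have used a confocal or different illumination.
2. The sheet may not describe what she actually did. Ask her, or check her notebook, for the anaesthetic, any fixation and the time on the slide. If the sheet has a hot water step to clear gut autofluorescence, skip it and image live, since heat can dim and disorganise reporters inside the nucleus. Factors such as DAF-16 and HLH-30 enter nuclei under stress, including mounting, so your diffuse signal could be the true resting state. Image one slide immediately and again at 15 and 30 minutes, and try a known inducer.
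3. The animals may differ. Match her stage, temperature and food, and use plates that haven't starved for two or three generations.
4. Expression may have dropped, particularly with an array. If all tissues are dim, pick bright animals or thaw another vial.

If it's still unclear, have a labmate mount and image your worms alongside a reliable nuclear GFP strain. If both look poor, suspect the microscope.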